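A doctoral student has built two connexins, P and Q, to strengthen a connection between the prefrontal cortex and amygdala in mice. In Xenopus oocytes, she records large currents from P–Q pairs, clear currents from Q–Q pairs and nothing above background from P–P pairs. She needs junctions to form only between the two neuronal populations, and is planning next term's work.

She should test Q in mammalian cells before changing it.

**1. Why is the Q–Q current insufficient grounds for redesign?**

It establishes self-coupling in oocytes, which can occur without detectable self-coupling in mammalian cells or animals. That observation rests on one variant and has no established mechanism, so Q could go either way.

**2. Which measurements should decide?**

She should confirm membrane localization and screen docking in HEK293FT cells, including against Cx36 and Cx43. She should then dual-patch P–Q, P–P and Q–Q pairs in cells lacking Cx43 and Cx45, holding at −45 mV and stepping one cell from −160 to +70 mV. If only P–Q exceeds untransfected background, and the uncertainty excludes important leakage, she keeps Q. If Q–Q still conducts, she redesigns it.

**3. What remains to be shown in mice?**

Compared with untreated animals, only those given P–Q should change in physiology or behaviour. Either protein alone on both sides should have no effect. Such readouts can overlook weak coupling, which she can check by recording from neighbouring Q-expressing neurons.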